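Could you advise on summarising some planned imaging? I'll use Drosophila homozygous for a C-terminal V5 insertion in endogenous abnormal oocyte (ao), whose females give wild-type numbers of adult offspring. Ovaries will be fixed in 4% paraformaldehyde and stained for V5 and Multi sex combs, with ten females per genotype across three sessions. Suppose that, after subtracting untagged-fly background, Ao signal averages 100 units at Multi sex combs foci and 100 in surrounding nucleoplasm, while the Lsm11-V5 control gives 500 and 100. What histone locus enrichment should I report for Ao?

Your two ratios are 100/100 for Ao and 500/100 for Lsm11, so the question is whether anything could have flattened a real Ao peak.

One possibility is that V5 disrupts Ao and displaces it. The tag is only about 14 residues, roughly 1.4 kDa, and is expressed from the endogenous locus. Your homozygous females have no untagged protein to fall back on, yet produce normal numbers of offspring, which is the trait that loss of ao impairs. The tag would have to abolish focal localisation while sparing that function. That is possible, but unlikely.

Another is that the staining or imaging cannot reveal enrichment. Histone locus bodies are roughly half a micrometre to a few micrometres across, against a lateral resolution of about a quarter of a micrometre, so blurring could reduce contrast but should not erase it. More directly, Lsm11 shows a 400-unit excess in the same structure, using the same epitope and at the same nucleoplasmic intensity. At matched settings, antibody supply, penetration and detector range therefore cannot be capping Ao at 100. Even a twofold enrichment would put it at 200, well within the demonstrated range. Ao's signal is also above untagged background, so you aren't dividing noise by noise.

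Finally, a small bound pool could be hidden by the diffuse one. An extra 10 units might be lost in the scatter, for example, but that would only change the ratio to 1.1.

I would report an Ao enrichment of 1.0-fold over nucleoplasm, meaning no detectable enrichment at histone locus bodies, alongside 5.0-fold for Lsm11-V5. Give the confidence interval from per-female ratios and state the ovarian stages examined. Ao is present at those positions at the general nucleoplasmic level, so the result does not imply exclusion or rule out transient binding.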